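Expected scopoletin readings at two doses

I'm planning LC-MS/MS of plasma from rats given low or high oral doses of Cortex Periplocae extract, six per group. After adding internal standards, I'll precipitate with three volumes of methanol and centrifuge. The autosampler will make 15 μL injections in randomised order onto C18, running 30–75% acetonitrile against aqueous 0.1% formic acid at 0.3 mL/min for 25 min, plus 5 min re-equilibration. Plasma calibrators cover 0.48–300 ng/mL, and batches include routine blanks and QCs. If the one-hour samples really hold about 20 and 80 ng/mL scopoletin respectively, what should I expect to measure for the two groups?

Let's follow a scopoletin molecule out of the plasma. Methanol releases it from protein and largely stops enzyme activity, and it stays dissolved while waiting in the tray. Its glucuronide and sulfate conjugates could inflate the reading if they reverted, but they are reasonably stable under these conditions. They should also elute earlier, separating any signal from their fragmentation in the source.

Our molecule then enters the column in 75% methanol, which is stronger than the starting mobile phase. At 15 μL, that may broaden or front its early peak, but calibrators get the same treatment, so peak area ratios should hold.

Could it linger and appear in the next injection? It is small, only moderately hydrophobic, and washed by a long gradient to 75% acetonitrile. Assuming a rough carryover of 0.1%, an 80 ng/mL sample contributes 0.08 ng/mL, and the top calibrator contributes 0.3. That could matter near the lowest standard, but shifting 20 ng/mL by a tenth would take 2.5% carryover from a high-dose sample, which our blanks would make obvious.

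We should therefore measure about 20 and 80 ng/mL, preserving the fourfold difference, with roughly 10–15% analytical error plus variation between rats.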